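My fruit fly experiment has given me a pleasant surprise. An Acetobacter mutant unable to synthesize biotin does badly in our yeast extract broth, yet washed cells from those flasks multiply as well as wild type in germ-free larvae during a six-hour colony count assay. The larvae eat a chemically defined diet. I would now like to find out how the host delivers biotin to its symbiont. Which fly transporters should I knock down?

Hold off on knockdowns until you know the larvae supply anything. Enzyme-bound biotin is reused, so even bacteria that looked deficient in your flasks could bring enough for six hours elsewhere. In defined medium, lower biotin until mutant yield drops but survival holds. Raise mutant and wild type there, with parallel high-biotin cultures. Give each to larvae with and without a separately optimized biotin supplement, and follow counts well beyond six hours. Should only the low-biotin mutant fail, with the supplement rescuing it, suspect inherited stores. Pursue host delivery if it matches wild type for many generations unaided.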